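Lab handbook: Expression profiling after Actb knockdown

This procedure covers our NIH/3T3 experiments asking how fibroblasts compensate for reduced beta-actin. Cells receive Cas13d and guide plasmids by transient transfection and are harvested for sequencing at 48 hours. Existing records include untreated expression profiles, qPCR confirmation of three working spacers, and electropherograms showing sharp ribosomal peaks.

1. Look up Actb's expression rank. Treat the top 5% as risky, because plentiful targets activate more Cas13d to cut other RNAs.
2. For such targets, choose hfCas13d, even with slightly weaker knockdown. It usually perturbs far fewer genes.
3. Never approve DjCas13d on sharp ribosomal peaks. These can persist while hundreds of genes are dysregulated.
4. Verify locally, since other groups' findings are mixed. At 24 to 48 hours, divide an untargeted reporter's fluorescence with the Actb guide by that with a non-targeting guide. A repeatable ratio below one suggests collateral cleavage.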